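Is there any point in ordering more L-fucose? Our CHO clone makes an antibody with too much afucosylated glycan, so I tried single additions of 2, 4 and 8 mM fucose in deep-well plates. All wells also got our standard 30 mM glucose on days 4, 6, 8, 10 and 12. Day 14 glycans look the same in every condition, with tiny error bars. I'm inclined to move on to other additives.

Your wells received 150 mM glucose in feeds and at most 8 mM fucose, so fucose was only about 5% of the fed sugar. A precursor can look inactive that way yet work when it replaces a substantial share of the glucose. Small error bars cannot reveal this.

Order more, and substitute it for 8, 17, 33 and 67% of the glucose, by moles, at all five feeds. The 33% wells get about 10 mM fucose and 20 mM glucose each time. Keep glucose-only controls.

Track viability, osmolality and residual glucose. Fucose is poor fuel, so if glucose runs out, reduce the fraction, since top-ups would alter your ratio. Subtract high-mannose glycans from total afucosylated glycans before normalizing to controls. Take the lowest fraction that does the job, because high ones can cost about a fifth of your titer.

Experience across labs is mixed, and competition with glucose is unproven, since replacement also changes dose and timing. Check by giving extra wells identical fucose additions with unreduced glucose, then confirm any hit in pH-controlled bioreactors.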